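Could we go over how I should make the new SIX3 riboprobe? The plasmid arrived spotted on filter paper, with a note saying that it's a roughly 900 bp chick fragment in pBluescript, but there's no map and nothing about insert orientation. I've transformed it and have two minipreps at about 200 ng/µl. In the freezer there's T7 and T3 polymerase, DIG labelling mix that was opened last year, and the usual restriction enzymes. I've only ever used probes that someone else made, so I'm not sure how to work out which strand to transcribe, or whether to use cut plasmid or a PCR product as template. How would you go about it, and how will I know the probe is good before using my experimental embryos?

I'd sequence both minipreps with M13 forward and reverse primers, then use a PCR template. BLAST the reads to confirm SIX3 and its orientation. Antisense probe comes from the promoter at the gene's 3′ end. M13 forward reads from the T7 side, so if that read matches the mRNA strand, use T3, and if it's the reverse complement, use T7.

Amplify about 1 ng of plasmid with the same primers, which retains both promoters, and purify the single band of roughly 1.1 kb. If GC content defeats the PCR, add 5% DMSO or use 1 µg of purified plasmid linearised at the insert's 5′ end, avoiding internal sites and 3′ overhangs.

Transcribe 200 to 500 ng of PCR product in 20 µl, with buffer, RNase inhibitor and 2 µl each of DIG mix and polymerase, for two hours at 37°C. Your mix should be fine if kept frozen. Treat with DNase, precipitate with lithium chloride and ethanol, and dissolve in 50 µl of RNase-free water.

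Expect several micrograms and a strong gel band, sometimes a doublet. A low smear suggests degradation. Test at about 0.5 µg/ml on spare HH8 to HH10 embryos, alongside a trusted probe. Good probe stains the anterior neural plate or forebrain and leaves the trunk clear. If sequencing is slow, transcribe both strands and let this test decide.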